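Silence inhibitory neurons with light, see no change in a mouse's sound tuning, and you might declare them irrelevant. Yet bright calibration pulses can leave the cortex persistently bursty, probably by removing its stabilising inhibition. Light-on and light-off trials then share a disturbed circuit, which may hide the effect.

Or put freshly dissected Arabidopsis embryos on yucasin, which inhibits synthesis of the hormone auxin. They can all die, for reasons unknown, and their failure to generate new embryos looks like proof that the hormone is essential. In both cases, the treatment has disabled the tissue that was supposed to answer the question.

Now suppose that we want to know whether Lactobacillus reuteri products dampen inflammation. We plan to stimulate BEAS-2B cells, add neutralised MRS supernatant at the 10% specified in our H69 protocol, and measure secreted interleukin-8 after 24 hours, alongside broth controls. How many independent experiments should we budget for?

Before counting, notice that the dose was chosen for different cells. If ours cannot withstand it, we will be replicating injury. Dying cells may release less cytokine, just as dead embryos yield nothing, and we could call that anti-inflammatory. Our broth wells, like those light-off trials, would be damaged too, so comparison with them could conceal a real effect.

Within a day, about 3% plain MRS can halve the MTT viability signal of BEAS-2B. H69 takes about 33%. So budget first for a titration of pH-matched broth, in twofold steps from 4% to 0.0625%, under the assay's own conditions. Keep to doses that leave about 90% viability, which may mean well below 1%. Estimate the variation in interleukin-8 there, and calculate your replicates from that.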